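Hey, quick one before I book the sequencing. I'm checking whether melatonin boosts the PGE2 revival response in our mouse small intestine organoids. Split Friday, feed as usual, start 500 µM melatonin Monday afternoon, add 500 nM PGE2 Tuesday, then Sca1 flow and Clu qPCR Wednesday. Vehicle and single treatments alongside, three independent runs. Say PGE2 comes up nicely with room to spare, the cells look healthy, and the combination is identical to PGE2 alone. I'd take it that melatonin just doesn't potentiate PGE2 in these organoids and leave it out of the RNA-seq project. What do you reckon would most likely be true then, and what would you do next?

What does that result seem to say? PGE2 worked, the assay had headroom, and melatonin added nothing in three runs. Most people would drop it. But could melatonin potentiate PGE2 in these same organoids and still give this result?

Is the dose too low? I doubt it, since 500 µM is far beyond receptor saturation. Has it decayed? Melatonin is reasonably stable over two days, provided Tuesday's addition doesn't wash it out. Are toxicity or a ceiling hiding it? Your conditions argue against both. Are the markers wrong? Sca1 and Clu suit this state, and both respond.

What about the calendar? That bothers me more. Splitting is an injury. It tears crypts apart and briefly switches on the YAP-driven, fetal-like programme you are measuring. By Monday, the fragments have had three days to reseal, bud and settle. PGE2 can induce that programme in settled organoids through EP4. Melatonin need not have the same ability. It could instead prolong the state in freshly damaged cells, or change which cells survive and rebuild the organoid. Then a Monday start would miss its window while the PGE2 control still looked excellent.

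Which account fits better? Both predict your flat result, and repeating one schedule cannot separate them. But you are asking about regeneration, and melatonin is absent during the only injury. I lean modestly towards a missed window. That is an inference from the biology, and a true null remains quite possible.

So I would conclude only that melatonin adds nothing to established organoids on this schedule. Before booking, I would run the same four arms with melatonin present from replating, alongside your Monday start, using the same split. Keep Tuesday's PGE2 and Wednesday's readouts unchanged. If the early combination beats what the single treatments predict, sequence that schedule. If it is flat too, leave melatonin out.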